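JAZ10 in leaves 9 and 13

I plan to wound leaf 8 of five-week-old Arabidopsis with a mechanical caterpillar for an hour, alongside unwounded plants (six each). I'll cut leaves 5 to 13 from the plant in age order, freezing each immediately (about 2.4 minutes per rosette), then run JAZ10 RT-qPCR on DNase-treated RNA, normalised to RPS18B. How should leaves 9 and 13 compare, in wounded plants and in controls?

I start with the vascular connections. Leaf 8 connects directly to leaf 13, five positions along, so wound-induced electrical and calcium signals should reach it and trigger jasmonate synthesis. Leaf 9 is close in age but lies on a different side of the rosette and is poorly connected. An hour is ample for JAZ10 induction.

What else differs between these leaves? Cutting is itself a wound, and leaf 9 comes off roughly a minute after the first cut, while leaf 13 comes off after two minutes, with its partners 5, 8 and 10 already severed. I can't assume the controls cancel this exactly, since previously wounded plants may respond differently. However, the signal must travel, jasmonoyl-isoleucine must accumulate, JAZ repressors must be degraded, and new transcripts must build up. Hormone levels could begin moving during harvest, but substantial mRNA accumulation takes roughly five to fifteen minutes or longer. Immediate freezing leaves too little time to rival an hour's induction.

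Leaf 13 is also younger, which could shift basal JAZ10 or RPS18B. I would expect that difference to be modest beside the wound response, and comparing each leaf with the same numbered control leaf accounts for it.

In wounded plants, I expect JAZ10 to be much higher in leaf 13, roughly tenfold or more above its control, while leaf 9 stays at or near baseline. In unwounded plants, both should be low and similar. The harvest can go ahead as planned.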